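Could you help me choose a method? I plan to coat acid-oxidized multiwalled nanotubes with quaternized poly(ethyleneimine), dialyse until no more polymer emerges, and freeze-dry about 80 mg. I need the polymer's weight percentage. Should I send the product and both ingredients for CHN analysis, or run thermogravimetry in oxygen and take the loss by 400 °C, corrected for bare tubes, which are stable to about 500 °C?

Most people would worry about leftover free polymer, but your exhaustive dialysis deals with that. I would look instead at how the second option gives one ingredient's name to everything that disappears. Whenever another source can feed a total, and the blank doesn't reproduce it, the named ingredient reads high. Cell biologists meet this when they cap cysteine with a reagent before measuring it: the reagent also draws cysteine out of a reversible complex, and the extra is reported as free.

Your second source is the tubes. Their stability when bare doesn't establish their stability when coated, and any carbon that burns early will inflate your loading.

Choose CHN. Under oxygen, these tubes probably burn along with their coating, and thermogravimetry can overstate the polymer two- to threefold despite the correction. Dry all three materials thoroughly, making sure that the neat polymer is the very derivative you applied, since quaternization and counterions change its nitrogen content. From the nitrogen mass percentages, calculate polymer wt% = 100 × (N_coated − N_tubes)/(N_polymer − N_tubes). Run replicates, and confirm that the nitrogen gained on coating clearly exceeds their scatter.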